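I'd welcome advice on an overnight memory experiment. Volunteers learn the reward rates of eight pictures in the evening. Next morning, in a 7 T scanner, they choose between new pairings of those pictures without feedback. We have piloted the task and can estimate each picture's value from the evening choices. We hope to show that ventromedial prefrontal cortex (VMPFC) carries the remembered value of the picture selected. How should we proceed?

Make one addition before scanning: after each morning choice, ask how probable it is, from 50% to 100%, that the better picture was selected. Picking a well-rewarded picture usually feels certain, even without feedback, and VMPFC activity follows confidence. A regression on remembered value alone could therefore succeed for the wrong reason.

To encourage honesty, select some trials at random for payment afterwards and draw r between 50% and 100%. If the rating is at least r, pay a bonus for a correct choice. Otherwise, pay it with probability r.

Build one GLM in which chosen value and confidence compete as modulators of picture onset. Z-score each within participant and run so their sizes can be compared, and turn serial orthogonalisation off. Give button presses and ratings their own events. Within an independent VMPFC mask, run a one-sample t-test on each coefficient and a paired test between them.

Report remembered value beyond confidence only if it withstands this competition. Failure would leave value coding open, especially if evening estimates predict morning choices poorly, so check that too.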